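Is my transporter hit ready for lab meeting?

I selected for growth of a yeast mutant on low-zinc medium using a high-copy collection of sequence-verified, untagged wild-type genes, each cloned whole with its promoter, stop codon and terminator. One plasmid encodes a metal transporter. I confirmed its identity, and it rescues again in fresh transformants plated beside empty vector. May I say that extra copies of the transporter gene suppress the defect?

Yes, you may. The time to hesitate is when a random genomic fragment cuts a gene short and fuses its product to vector-encoded residues. That changed end can cause suppression, and a C-terminally tagged copy can imitate it, so the intact, untagged gene has to be tested.

Your collection already consists of whole, untagged genes with their own stop codons. The plasmid encodes the normal transporter, and retransformation ties the rescue to that plasmid. Present it as a dosage suppressor on low-zinc medium, with the empty vector shown alongside.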